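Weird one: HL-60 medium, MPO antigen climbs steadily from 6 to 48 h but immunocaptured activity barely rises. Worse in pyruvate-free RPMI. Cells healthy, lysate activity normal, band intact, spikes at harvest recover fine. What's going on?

The MPO is most likely being inactivated by peroxide after secretion. Medium components and cells both generate peroxide, which can damage the haem while leaving the band and epitopes intact. Pyruvate scavenges it, which fits your RPMI result. Harvest spikes recover because they never spend hours in those conditions.

1. Grow cultures with and without catalase (start near 0.5 µM) from time zero, renewing it daily, and include an arm with 1 mM pyruvate. Catalase rescue of activity per ng confirms peroxide. Wash well after capture, since residual catalase consumes assay peroxide.

2. To find the source, incubate purified MPO at your sample concentration in fresh and cell-free conditioned medium at 37°C for 0, 6, 24 and 48 hours, with the same arms and a buffer/BSA control. Falling activity per ng in fresh medium implicates the medium itself, while extra loss in conditioned medium implicates cell products. If loss and rescue occur only with cells present, they are the source.

3. If incubated MPO survives and even saturating catalase does nothing in culture, suspect secretion of haem-free precursor. Activity per ng should then be poor even in short collections. Try 2 to 5 µM hemin, with its own blank.

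For routine harvests, use fresh, light-protected complete medium with pyruvate and catalase, titrating the catalase until activity per ng plateaus. Collect and replace it every 24 hours, or every 6 to 12 if losses persist, and add 50 nM catalase at collection. Scavengers won't revive damaged enzyme, so use your existing late samples for antigen only.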